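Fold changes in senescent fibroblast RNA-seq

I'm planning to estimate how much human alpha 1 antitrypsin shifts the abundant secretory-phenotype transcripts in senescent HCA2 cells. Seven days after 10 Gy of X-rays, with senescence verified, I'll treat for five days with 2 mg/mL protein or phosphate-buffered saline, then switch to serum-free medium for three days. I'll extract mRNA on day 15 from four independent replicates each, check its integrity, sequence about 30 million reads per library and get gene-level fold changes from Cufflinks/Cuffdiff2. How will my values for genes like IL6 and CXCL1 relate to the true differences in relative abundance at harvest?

Let's start with what we are dividing: a gene's normalized abundance in treated cells by the same gene's abundance in controls. Transcript length, GC content and mapping efficiency are essentially the same on both sides, so they largely cancel. With 30 million reads, abundant transcripts such as IL6 and CXCL1 should give us roughly thousands of counts per library. Counting noise is then a few percent or less, and variation among our four cultures will set the precision.

Next we can ask whether choosing Cuffdiff2 could shape the answer. Programs differ in how they model variance and allocate ambiguous reads, which matters for isoforms, scarce transcripts and borderline significance calls. Here we want gene-level ratios for well-covered genes. CXCL1 resembles CXCL2 and CXCL3, but it has enough distinct sequence for most reads to be assigned correctly. To turn a twofold drop into no change, the software would have to misassign a large share of reads or scale the two groups very differently. We would more plausibly see programs differ by roughly 10% or less, even while their lists of significant genes differ.

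We should also consider normalization, because suppressing many abundant secretory transcripts makes everything else occupy more of the library. Cuffdiff2's default median-based scaling resists that effect provided most genes are unchanged. A uniform shift in RNA per cell would be invisible, but we are asking about relative abundance, so that does not bias our target.

So we should expect the fold changes for IL6 and CXCL1 to track the true relative differences at harvest closely, in both direction and size, with no substantial systematic compression or inflation. A true halving should read near 0.5, or a log2 change near −1, within replicate scatter. Those values describe the difference remaining three days after the protein was withdrawn.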